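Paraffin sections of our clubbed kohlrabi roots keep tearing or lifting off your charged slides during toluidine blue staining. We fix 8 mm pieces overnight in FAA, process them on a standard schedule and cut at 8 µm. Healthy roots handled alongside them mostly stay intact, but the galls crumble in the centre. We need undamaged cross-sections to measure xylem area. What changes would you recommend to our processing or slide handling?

Your galls are most likely incompletely fixed and infiltrated, since 8 mm is thick for dense club tissue on a standard schedule. Check the block face: a soft, white or sunken centre points to processing, whereas sound ribbons that lift only during staining point to adhesion.

1. Improve penetration. Cut 2 to 3 mm transverse slices, vacuum infiltrate with FAA for 15 to 30 minutes, and fix for 24 to 48 hours in 20 volumes. Allow 1 to 2 hours per ethanol and clearing step, including two changes of fresh absolute ethanol, then three wax changes over 24 to 48 hours at 60 °C.
2. Choose younger galls. Centres that are brown, soft or packed with mature spores crumble even when well processed. Sample firm, white clubs four to five weeks after inoculation.
3. Improve adhesion. Float sections on clean water at 40 to 42 °C without gelatin, drain well, and dry overnight at about 40 °C. Stain with 0.05% toluidine blue near pH 4.4 and rinse gently.

To rescue existing blocks, melt them down and repeat clearing, absolute ethanol and infiltration. Soak the faced blocks on wet ice for 15 minutes and try 10 µm, keeping the thickness the same for healthy roots.

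If the centres still break up, embed in glycol methacrylate and cut at 3 to 5 µm.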